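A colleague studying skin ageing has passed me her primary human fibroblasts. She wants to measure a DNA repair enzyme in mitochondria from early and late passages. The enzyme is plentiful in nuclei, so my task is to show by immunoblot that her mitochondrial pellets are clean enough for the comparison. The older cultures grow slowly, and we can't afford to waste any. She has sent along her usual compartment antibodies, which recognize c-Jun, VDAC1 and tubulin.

I'll swap c-Jun for histone H3 as the nuclear control before harvesting anything. In some human cells, c-Jun and Jun-D enter mitochondria and bind the DNA there, and primary fibroblasts are a real candidate for this. I have no figure for how much to expect in hers, so I can't subtract a background. Chasing that band could use up our scarce cells for nothing.

For each passage, I'll put 15 µg of nuclear, cytosolic and mitochondrial protein side by side, keeping the dye front on the gel and blotting onto 0.2 µm membrane to catch the small histone. Once nuclear H3 is convincingly strong, I'll take a long exposure. A usable pellet should have H3 at or below the edge of detection, concentrated VDAC1 and little tubulin. If H3 is plain to see, I'll lyse more gently or repeat the slow spin.

Passing won't prove that her enzyme is inside mitochondria. For that, I'll suggest immunogold counts against a secondary-only control.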